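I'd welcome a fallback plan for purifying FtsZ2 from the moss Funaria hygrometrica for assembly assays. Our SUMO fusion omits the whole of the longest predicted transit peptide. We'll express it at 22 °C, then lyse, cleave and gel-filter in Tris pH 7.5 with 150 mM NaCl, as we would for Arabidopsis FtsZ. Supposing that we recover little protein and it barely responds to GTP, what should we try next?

A leftover stretch of transit peptide would be the common suspect, but your construct already removes it. Notice, though, that every step relies on one buffer taken from a different organism's protocol. If a protein is poorly soluble in the solution common to all steps, it is lost all along the way, and adjusting the steps individually never reveals why.

Here the constant is near-neutral Tris with sodium chloride. You could spend months changing strains and tags, and finally judge Funaria FtsZ2 inactive, without once having given it conditions that it tolerates.

I'd try a much higher pH. In the related moss Physcomitrella, recombinant FtsZ1-2 and FtsZ2-1 aggregate around neutrality, making both Arabidopsis and the stroma misleading models. The familiar rescue of adding KCl precipitates them, and sodium inhibits them. As the reason is unknown, I can't promise that your protein behaves likewise.

To find out, lyse a small batch in 50 mM glycine-KOH pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, alongside a batch in your Tris buffer. Include 0.5 mM GDP during cleavage, centrifuge, and compare the soluble, cleaved protein. If the alkaline batch is better, assay it at 7.5 µM in the mixture that works for Physcomitrella: sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Look for filaments that appear with 5 mM GTP and not without it.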